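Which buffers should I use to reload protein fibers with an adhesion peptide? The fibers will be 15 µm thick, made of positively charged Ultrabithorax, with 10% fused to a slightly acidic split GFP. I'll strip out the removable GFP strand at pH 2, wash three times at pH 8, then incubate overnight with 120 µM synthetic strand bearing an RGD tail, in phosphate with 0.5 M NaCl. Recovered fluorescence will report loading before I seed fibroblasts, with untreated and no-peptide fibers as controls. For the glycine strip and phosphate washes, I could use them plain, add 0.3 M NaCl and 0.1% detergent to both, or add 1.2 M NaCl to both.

The charges change during this procedure. At pH 2, both Ultrabithorax and the unfolded GFP will be positive, so they should repel each other. At pH 8, the GFP becomes negative while the surrounding fiber stays positive. It therefore spends three washes missing a strand, incompletely folded and tethered within a dense matrix of opposite charge. If it sticks there, it may never regain a shape that accepts the peptide.

Would the 0.5 M NaCl during loading rescue it? It might release loose contacts, but it arrives after the vulnerable step, and an electrostatic encounter can mature into hydrophobic contacts that salt no longer reverses. That makes plain buffers unattractive. Salt already present during the strip would protect the protein as the pH rises inside the fiber.

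Is 0.3 M with detergent enough? Detergent could help clear the old strand, but that salt concentration may screen incompletely where charged proteins are packed so closely. Detergent could also bind the exposed GFP core or linger until the fibroblasts arrive. Using 1.2 M gives stronger screening without either complication. Its own risk is that it encourages hydrophobic aggregation, especially in acid, although anchoring the GFP and diluting it to a tenth of the protein should limit contact between copies.

Peptide access worries me less. Overnight is ample for a short strand to diffuse 7.5 µm through a hydrated fiber, 120 µM is generous, and cells mainly encounter the surface anyway. Retained original strand could restore fluorescence without supplying any RGD, but your no-peptide fibers will reveal that, so loading should be read as the gain over them. The high salt will also be gone once the fibers are equilibrated in culture medium.

The charge argument favors strong screening, though it cannot guarantee full recovery. I would add 1.2 M NaCl to both the glycine strip and the phosphate washes, leave out the detergent, and keep the overnight incubation as planned.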